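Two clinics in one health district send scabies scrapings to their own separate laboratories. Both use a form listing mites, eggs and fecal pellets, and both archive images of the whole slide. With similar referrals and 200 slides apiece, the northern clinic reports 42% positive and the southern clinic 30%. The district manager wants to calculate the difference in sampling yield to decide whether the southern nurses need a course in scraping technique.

First have both archives reread, with the clinic concealed, adding separate categories for mite fragments (legs, mouthpart pieces, body pieces) and eggshell fragments (split shells, halves, slivers, scraps). The reason follows from how a positive gets recorded.

A nurse collects evidence with probability p. Because blades divide mites and larvae leave ruptured shells, a fraction f of those successful scrapings contains nothing but pieces. The laboratory accepts a fraction a of these. Assuming other findings are recognised, the recorded rate is

r = p × [1 − f × (1 − a)].

The manager wants to compare p, but r also depends on reading habits. If f were 0.3, identical yields of 42% would appear as 42% where pieces always count and about 29% where they never do. That alone could explain the gap.

This value of f is only illustrative, and its real size is poorly established. Estimate each p directly as slides with any accepted feature divided by 200, then repeat without positives based only on slivers or scraps. Consider the course if a gap beyond sampling error survives. If it closes, train the readers.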